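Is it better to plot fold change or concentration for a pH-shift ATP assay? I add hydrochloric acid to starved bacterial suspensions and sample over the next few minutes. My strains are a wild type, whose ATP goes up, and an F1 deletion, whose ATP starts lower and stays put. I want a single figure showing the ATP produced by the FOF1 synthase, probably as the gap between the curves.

Show absolute ATP per biomass with fold change alongside, because your baselines differ. The larger issue is whether that gap measures the synthase. Deleting F1 can leave starved cells with little substrate-level ATP production, which would flatten the curve regardless of where wild-type ATP originates. Conversely, an FO deletion can retain normal metabolism and part of the acid response. Neither behavior is well understood or known to be general, so test your own strains.

1. Starve wild type and both deletions identically.
2. Pulse separate portions of each with acid, a mock solution or 5 mM glucose. Viable counts are no substitute for the glucose tube.
3. Compute the ATP change after each pulse, less the change after mock.
4. Exclude as background any mutant responding weakly to glucose.
5. If a mutant remains, plot wild type minus that mutant after acid as a provisional estimate, and label its own rise unexplained.

With only your present curves, the legend should say that the rise is consistent with synthase activity and that general metabolic impairment has not been ruled out.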